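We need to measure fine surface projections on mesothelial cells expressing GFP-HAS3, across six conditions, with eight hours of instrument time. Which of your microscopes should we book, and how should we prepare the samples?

Book a spinning disk confocal with a 37°C and CO2 chamber and a 60x water or silicone objective, and image the cells alive. I don't have your facility's instrument list, so ask for the closest match. HAS3 protrusions are very thin, often stand up from the dorsal surface supported by hyaluronan, and readily shrink or collapse on fixation, so you need fast, gentle z-stacks.

1. Plate in eight-well #1.5 glass-bottom chambers, aiming for about 50% confluence at imaging. Transfect or induce about 24 hours beforehand.
2. Include a membrane marker such as mCherry-CAAX in every group and measure in that channel, since GFP-HAS3 would make projections easier to see than in controls. CellMask Deep Red, added just before each well is imaged, is another option. Shared labels can miss thin tubules, so check in your pilot that yours gives the same counts and lengths as GFP-HAS3. If it falls short, trace GFP, giving controls a GFP-tagged surface protein that doesn't induce protrusions.
3. Change gently into warm, phenol red-free medium an hour ahead, and avoid repeated washes.
4. Collect stacks at about 0.3 µm steps with pixels near 100 nm and exposures of 50 to 100 ms. Continue well above the cell, and keep settings constant.
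5. Take 15 to 20 moderately expressing cells per condition. In a spare well, add Streptomyces hyaluronidase, which should collapse hyaluronan-dependent protrusions.
6. Measure density and length blind and in 3D, because maximum projections foreshorten upright structures. If they are too dense to trace, use the height of the protrusion layer and density in fixed-size regions.

I'd split the time into a two-hour pilot and three two-hour sessions with independent transfections. That allows about 15 minutes per condition per session after setup, so settle for ten cells each if necessary, and rotate the order.

A point-scanning confocal with fast Airyscan or a resonant scanner is a good second choice, with Airyscan better at separating crowded protrusions. TIRF would miss the dorsal ones. If you must fix, use warm 4% paraformaldehyde with 0.1% glutaraldehyde, skip detergent, and image in PBS, checking counts and lengths against live cells to see how much you lose in each group.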